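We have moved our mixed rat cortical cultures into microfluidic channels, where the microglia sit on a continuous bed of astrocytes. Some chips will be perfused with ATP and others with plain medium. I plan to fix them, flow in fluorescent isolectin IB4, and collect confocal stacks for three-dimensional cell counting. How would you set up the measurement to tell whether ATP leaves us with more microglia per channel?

Use Iba1 or CD11b with a nuclear stain, and count each nucleus inside an antibody-positive body once per stack. Save IB4 for the round subset.

Even with optical sectioning, ramified microglia may be scarcely brighter with lectin than the surrounding astrocytes. Control channels could therefore read low, and activation by ATP could look like added cells.

That warning rests on qualitative staining, so double-label a control chip and compare a lectin-only score with the antibody count. Trust IB4 for totals only if it finds the branched cells too.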